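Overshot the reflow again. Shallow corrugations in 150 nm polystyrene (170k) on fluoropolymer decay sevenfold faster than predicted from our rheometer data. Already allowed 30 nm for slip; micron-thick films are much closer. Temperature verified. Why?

Most likely the slip length is about ten times what you allowed. For polystyrene levelling slowly on smooth amorphous fluoropolymer, 30 nm suits only short chains, around 10k. Slip grows with chain length and plateaus near 300 to 350 nm above roughly 100k, probably because a few adsorbed chains hold the melt back.

For shallow, long-wavelength corrugations, slip multiplies the decay rate by 1 + 3b/h. At 150 nm, b = 330 nm gives 7.6 against your allowance of 1.6, explaining nearly fivefold of your sevenfold. The full discrepancy implies b of roughly 500 nm, so the rest could be your particular coating or a 15 to 20% thickness error. Slip also explains why thick films are closer: at one micron, you would expect about twice your predicted rate.

If your micron films agree much better than that, a single slip length isn't the whole story. The next candidate is lower effective viscosity in the thin films, from spin-coating history or contamination. Annealing well above Tg under vacuum before patterning should reduce the former, provided the film doesn't dewet. Also check the mean polystyrene thickness and the period, since rate goes as h³ without slip and as the inverse fourth power of period. Either would need a large error to account for everything. True confinement is unlikely, as the radius of gyration is only about 11 nm.

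The quickest test is to reflow identical 150 nm patterns side by side on fluoropolymer and plain silicon. If silicon matches the no-slip prediction, it's slip, and the ratio of the two rates gives your b. If both are fast, look at the film or the model. Add a 300 nm film on fluoropolymer, which should run about 3.3 times faster than your current model predicts if b is 330 nm, or 4.6 times if it is 500 nm. Keep the period long, tens of microns if practical, because extensional stresses limit the slip enhancement at short periods. Use a full Stokes expression with slip otherwise.

For the next reflow, divide the calculated time by seven, stop halfway, quench on a metal block and measure the amplitude. Decay is exponential, so that reading gives you the remaining time. If the run becomes too short to control, drop the temperature by about 10 °C and recalibrate.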